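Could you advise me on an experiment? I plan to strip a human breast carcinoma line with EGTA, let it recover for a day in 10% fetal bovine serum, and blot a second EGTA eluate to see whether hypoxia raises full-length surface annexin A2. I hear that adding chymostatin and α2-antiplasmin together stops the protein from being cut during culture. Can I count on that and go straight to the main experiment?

Not yet. Unprotected HUV-EC-C endothelial cells carry annexin A2 clipped by two protease activities into similarly sized fragments, and either inhibitor alone leaves some. On that line, after stripping, 30 µM chymostatin plus 0.66 µM α2-antiplasmin for 24 hours in 2% serum preserves nearly all the surface protein at 36 kDa, while raising release and one fragment in the medium. Different cells and five times the serum could change the outcome. If your eluate shows a band below the lysate's, run untreated, single-inhibitor and double-inhibitor cultures, blotting eluate and medium. Adopt the simplest treatment that clears the surface without release distorting your hypoxia comparison.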